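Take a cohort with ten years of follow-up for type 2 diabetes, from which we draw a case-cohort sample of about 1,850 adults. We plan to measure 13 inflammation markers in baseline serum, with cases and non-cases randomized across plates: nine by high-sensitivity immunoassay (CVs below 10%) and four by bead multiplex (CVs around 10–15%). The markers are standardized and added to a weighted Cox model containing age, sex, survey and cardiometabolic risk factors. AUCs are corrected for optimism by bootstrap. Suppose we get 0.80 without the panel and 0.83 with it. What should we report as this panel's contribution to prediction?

Inflammation markers commonly differ severalfold between people, so an assay CV of 10–15% adds little to their total variance and largely preserves each person's rank. Could the four noisier multiplex markers still distort our AUC? With samples randomized across plates, their error is unrelated to later diabetes, so it would slightly weaken prediction rather than inflate it, and the bootstrap accounts for fitting to chance patterns. That error is also part of how the panel would perform in use. We should therefore report that the 13 markers raise the optimism-corrected AUC from 0.80 to 0.83, a modest gain of 0.03 over the reference model, together with its bootstrap confidence interval.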